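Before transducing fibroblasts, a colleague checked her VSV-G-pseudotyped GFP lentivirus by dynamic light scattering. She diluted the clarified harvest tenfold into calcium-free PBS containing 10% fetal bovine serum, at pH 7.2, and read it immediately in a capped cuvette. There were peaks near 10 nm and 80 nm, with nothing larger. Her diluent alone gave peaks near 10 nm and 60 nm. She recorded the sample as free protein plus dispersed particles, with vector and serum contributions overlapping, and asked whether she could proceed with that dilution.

Her reading is sound, and she can proceed.

VSV-G vectors do stick to one another when there is little serum protein per virion. A purified stock in plain PBS can therefore show a main peak near 400-500 nm where single particles were expected. That situation calls for a serum titration to identify the peak.

Here, however, the harvest was diluted tenfold into 10% serum. Each virion has abundant protein around it, which is the condition that keeps the vector dispersed. The separate calcium-dependent aggregation near 200 nm is not a concern either, because the sample was fresh, low in calcium and below pH 7.4. The surviving free-protein peak agrees with that.

A peak at 60-100 nm is what dispersed vector in serum should give. She was also right to avoid calling 80 nm the exact virion diameter, since serum particles scatter in the same range. No further dispersal tests are needed. She should record the diluent, pH and standing time with the result and carry on with the transduction.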